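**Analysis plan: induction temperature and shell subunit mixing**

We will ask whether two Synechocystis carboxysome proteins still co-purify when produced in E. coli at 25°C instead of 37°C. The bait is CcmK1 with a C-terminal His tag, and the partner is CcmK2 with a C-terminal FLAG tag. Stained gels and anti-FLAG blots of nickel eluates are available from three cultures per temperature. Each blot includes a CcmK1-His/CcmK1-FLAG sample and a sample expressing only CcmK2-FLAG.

**Construct suitability.** Tag placement can hide association between shell paralogs. This happens with CcmK3 and CcmK4, where C-terminally tagged CcmK4 appears to be proteolysed and same-end tags weaken the signal. An untested pair would also call for a screen of tag positions. Our proteins are Synechocystis CcmK1 and CcmK2, for which two C-terminal tags work, so we will analyse the existing samples without recloning.

**Procedure.**

1. We will confirm bait recovery in every eluate. Samples lacking bait will be recorded as uninformative.
2. We will use the partner-only lane to assess background binding to the resin.
3. Using unsaturated exposures, we will compare FLAG bands at similar protein loadings, with the CcmK1/CcmK1 lane as the reference for efficient mixing.
4. We will score association as retained at 25°C if the partner band is consistently above background.

**Reporting.** All cultures will be shown, and differences in intensity will be described qualitatively. Conclusions will concern co-purification from E. coli, which does not demonstrate incorporation into native shells.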